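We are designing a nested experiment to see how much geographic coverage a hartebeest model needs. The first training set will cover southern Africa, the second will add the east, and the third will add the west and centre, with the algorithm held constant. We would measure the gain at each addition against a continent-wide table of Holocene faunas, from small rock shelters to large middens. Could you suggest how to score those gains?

Faunal lists form as bones are deposited, preserved, excavated and identified, and species drop out at every stage. A short list without hartebeest is thus weak evidence of absence, which makes it tempting to test on rich sites alone. Yet for Holocene African hartebeest, that restriction pushes specificity, the true skill statistic (TSS) and AUC down, while presence-focused scores tend to rise. Differences among training datasets persist, and those are what your design measures.

Threshold each model where sensitivity plus specificity peaks on modern data. Project it, and match every fossil record to all slices its dates overlap. Calculate sensitivity, specificity, TSS, AUC and precision on the entire table. Then remove the poorest sites in stages without refitting, aiming initially for a final minimum of five to ten species. Note the remaining sites and hartebeest prevalence each time, as prevalence alone can raise precision.

At each stage, subtract each model's score from that of the next larger training set. Present the unfiltered gains beside the filtered ones, and credit an added region when its gain stays positive across the stages.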